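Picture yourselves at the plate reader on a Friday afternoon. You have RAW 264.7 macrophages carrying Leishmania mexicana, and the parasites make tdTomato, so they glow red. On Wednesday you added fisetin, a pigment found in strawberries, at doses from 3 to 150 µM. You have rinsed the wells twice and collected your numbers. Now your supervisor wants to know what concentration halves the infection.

Some of that red light can come from fisetin itself. Flavonol aglycones can brighten macrophage cultures at tens of micromolar, even after rinsing and subtracting blanks, so you underestimate killing. Get your IC50 by counting. Stain matching slides with Giemsa, score 200–500 macrophages per culture, and multiply percent infected by mean amastigotes per infected cell. Fit that index against dose and find where it falls to half the vehicle value. No universal safe dose is known, so trust fluorescence only where washed, treated, uninfected cells read like vehicle controls and infected wells aren't brightening with dose.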